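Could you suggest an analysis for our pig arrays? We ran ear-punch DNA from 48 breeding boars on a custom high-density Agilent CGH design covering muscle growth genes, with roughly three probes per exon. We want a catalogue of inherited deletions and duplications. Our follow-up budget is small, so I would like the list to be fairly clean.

Most people would first raise the ADM-2 threshold from 6 to 8. That can cost half the real variants without making the list much cleaner, because the score favours long, weak artifacts over three-probe events.

Keep 6, and allow intervals down to two probes with an absolute mean log2 ratio beyond 0.3. Clean up by amplitude: a third of each interval's probes (two if there are three) must attain +0.5 for duplications or −0.8 for deletions, close to a whole-copy change. Finally, look through each boar's traces, including uncalled genes, before ordering assays.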